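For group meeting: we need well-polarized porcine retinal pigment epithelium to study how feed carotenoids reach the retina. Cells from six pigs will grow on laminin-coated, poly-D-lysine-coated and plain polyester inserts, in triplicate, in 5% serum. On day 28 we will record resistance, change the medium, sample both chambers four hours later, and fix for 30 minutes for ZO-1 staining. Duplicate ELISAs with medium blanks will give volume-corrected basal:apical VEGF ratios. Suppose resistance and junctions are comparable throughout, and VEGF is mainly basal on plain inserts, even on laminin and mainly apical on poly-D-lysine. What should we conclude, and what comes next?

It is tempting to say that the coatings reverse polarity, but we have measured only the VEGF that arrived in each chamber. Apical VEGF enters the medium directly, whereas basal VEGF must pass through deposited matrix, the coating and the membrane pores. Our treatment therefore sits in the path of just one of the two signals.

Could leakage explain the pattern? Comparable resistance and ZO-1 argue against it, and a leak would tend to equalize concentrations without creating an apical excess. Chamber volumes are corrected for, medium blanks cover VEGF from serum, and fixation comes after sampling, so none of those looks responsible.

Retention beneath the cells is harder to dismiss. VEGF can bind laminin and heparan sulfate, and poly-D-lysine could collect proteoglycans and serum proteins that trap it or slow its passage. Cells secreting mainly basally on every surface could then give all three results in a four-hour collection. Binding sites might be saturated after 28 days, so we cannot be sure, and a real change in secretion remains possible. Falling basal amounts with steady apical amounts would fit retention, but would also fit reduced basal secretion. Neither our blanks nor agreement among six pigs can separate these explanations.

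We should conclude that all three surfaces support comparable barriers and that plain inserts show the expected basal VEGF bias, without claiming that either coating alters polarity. That is no basis for choosing a surface yet. What could tell us whether the cells are polarized without anything having to cross the coating? The position of a membrane protein would do so, and it bears directly on carotenoid transport, which depends on proteins reaching the correct face of the cell. Bestrophin-1 is normally basolateral in this epithelium, and we will already have fixed membranes from every pig.

Next we should cut cross-sections from those membranes, stain bestrophin-1 and nuclei, and divide basolateral by apical fluorescence, each taken per unit area. Values above one on coated inserts would indicate correct polarity despite the flat or apical VEGF, although they would not prove that retention was the cause. We will compare this index across surfaces with the pig as the unit of replication, and only then pick one for the carotenoid work. If the differences fall within the variation among pigs, we will call a tie and choose on morphology and reliability of culture.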